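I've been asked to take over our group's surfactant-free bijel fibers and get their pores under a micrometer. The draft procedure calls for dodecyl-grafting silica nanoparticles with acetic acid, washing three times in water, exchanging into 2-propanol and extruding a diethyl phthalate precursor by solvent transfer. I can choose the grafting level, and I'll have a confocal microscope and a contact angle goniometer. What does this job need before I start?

My first instinct is to tune the silane by contact angle, but that would overlook the state of the washed dispersion. It will still be around pH 3. At 13% grafting, using it directly means pores approaching 10 µm, while pH 8 brings them down by about a factor of ten. Dried films look almost the same to the goniometer at both values.

Several things could account for the finer pores: more negative charge surviving into the alcohol, added sodium, neutralization of the acid, aggregates separating, or a wetting change that drying hides. Of these, I put charge well in front.

I need to choose loading and pH as a pair, either 13% with pH 8 or 17% with pH 7. Both leave some aligned water cavities, and I must image the core as well as the rim to judge them.

I'll graft to 13%, wash, and titrate with 0.1 M NaOH to pH 8, staying clear of the silica dissolution that sets in above 10. Only then will I centrifuge and redisperse twice in 2-propanol.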